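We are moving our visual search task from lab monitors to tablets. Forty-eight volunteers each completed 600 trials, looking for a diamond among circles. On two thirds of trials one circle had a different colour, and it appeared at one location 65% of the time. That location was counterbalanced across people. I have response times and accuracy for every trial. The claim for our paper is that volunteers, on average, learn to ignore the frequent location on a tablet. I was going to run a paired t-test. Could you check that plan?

Your paired test is the right analysis.

This task needs extra care when each person's suppression score is correlated with another ability. People who are captured more strongly by distractors have more to suppress, so such a correlation can reflect distractibility. A few extreme participants can also make the score seem to rank people reliably. In that setting you would adjust for capture using the distractor-absent trials and re-estimate reliability without bivariate outliers.

Your claim, however, concerns the group average. There is no second ability whose link with capture could be mistaken for a link with learning, and a mean effect can be robust even when individual rankings are unstable. Go ahead as follows.

1. Apply your planned exclusions, keep correct trials, and use the same response-time limits in every condition.

2. Calculate each volunteer's mean response time with the distractor at the frequent location, at the rare locations, and absent. Report the three group means.

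3. Subtract each person's frequent-location mean from their rare-location mean. A positive difference means that the distractor interfered less at its usual location.

4. Plot the differences to check for recording errors or severe skew, as you would before any paired test.

5. Calculate t = mean difference / (SD of differences / √n), with n − 1 degrees of freedom. If all 48 volunteers remain, the 95% interval is the mean difference ± 2.01 standard errors.

6. Compare error rates in the same two conditions, to check that faster responses did not come at the cost of accuracy.

Report the benefit in milliseconds with its interval. If the interval lies above zero and accuracy shows no trade-off, you have the standard evidence for learned suppression on your tablets.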